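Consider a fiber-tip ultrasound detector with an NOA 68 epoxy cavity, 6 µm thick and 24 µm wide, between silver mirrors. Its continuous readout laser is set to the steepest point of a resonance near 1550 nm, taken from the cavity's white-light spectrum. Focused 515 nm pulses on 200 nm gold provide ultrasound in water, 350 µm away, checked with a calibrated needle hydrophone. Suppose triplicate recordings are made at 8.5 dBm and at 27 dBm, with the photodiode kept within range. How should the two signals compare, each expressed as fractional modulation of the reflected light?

Let's trace the signal. Pressure squeezes the cavity, its resonance moves, and the slope converts that movement into reflected power. Dividing by mean power makes the result independent of laser power, provided we stay at the same point on the resonance.

But some light stays behind as heat in the silver. We are going from 7 mW to 500 mW, so even 5% absorption deposits 25 mW in a tiny tip. With a rough thermal resistance of 5–10 K/mW, allowing for glass and water, we get a rise of over 100 K, against a few kelvin at low power.

Expansion and the falling refractive index partly offset each other, but a net shift of roughly 0.1 nm/K is plausible. That means ten nanometres or more, against a resonance probably several nanometres wide. Our wavelength came from the cold spectrum, and the hydrophone checks only the sound.

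We therefore expect unequal signals, with the 27 dBm fractional modulation probably much smaller, and possibly drifting or distorted. The epoxy may also soften or be permanently damaged. We should record at 8.5 dBm first, raise power gradually while relocating the slope, and stop when the normalised response changes, then recheck the low-power spectrum for damage.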